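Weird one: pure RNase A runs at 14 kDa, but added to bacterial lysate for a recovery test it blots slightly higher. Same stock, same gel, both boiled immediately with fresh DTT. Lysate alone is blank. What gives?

My best bet is that the lysate is slowing the RNase A, so the same protein sits a little higher. A crowded lane carries abundant small proteins, salt and lipopolysaccharide, all of which can displace a band near the bottom of a gel. If you lysed with lysozyme, suspect that first, because it runs at about 14 kDa too and would be invisible on your blot. Immediate boiling makes enzymatic modification unlikely, and the blank lysate says the band really is your spike.

The quickest test is to boil lysate and RNase A separately in sample buffer, cool them and mix just before loading. Run that beside pure protein, your usual spiked sample and the same spike in fivefold and tenfold diluted lysate. Include RNase A in lysis buffer alone, and stain the membrane with Ponceau before blocking.

- If the shift appears after separate boiling and fades with dilution, it is a loading effect. A heavy Ponceau band just under your signal points to the culprit. Load less lysate or leave out the lysozyme.
- If lysis buffer alone, without lysozyme, causes it, blame salt or detergent. Match the buffers across lanes, or clean up the samples by methanol and chloroform precipitation.
- If only the sample boiled together shifts, check reduction, since RNase A has four disulfides and its mobility depends on their state. Reduce both samples with 20 mM DTT, cool, then add 50 mM iodoacetamide for 30 minutes in the dark to prevent reoxidation.

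A small shift doesn't itself spoil the recovery test, but lysate can also change transfer and antibody signal. Make your standard curve in the same amount of blank lysate, already boiled in sample buffer, so that standards and samples run and blot alike. Use those spiked lanes as your reference for band position too.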